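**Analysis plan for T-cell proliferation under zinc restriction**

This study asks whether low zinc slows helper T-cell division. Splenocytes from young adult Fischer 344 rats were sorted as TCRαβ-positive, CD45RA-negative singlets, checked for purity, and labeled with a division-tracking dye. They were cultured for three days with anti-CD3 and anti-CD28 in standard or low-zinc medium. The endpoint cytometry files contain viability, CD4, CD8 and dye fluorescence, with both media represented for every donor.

Use the ordinary CD4-positive, CD8-negative gate to identify helper T cells in these cultures. No additional lineage stain is required.

Such a gate is misleading in unseparated rat spleen, where most marginal zone B cells are also CD4-positive and nearly half stain about as intensely as T cells. There, CD3 or TCR staining is essential. Here, the cells were sorted for TCRαβ and against CD45RA before plating, so those B cells have already been excluded and T-cell identity is established.

The analyst will remove debris, doublets and dead cells, keeping the scatter gate wide enough to include blasts. The same CD4 and CD8 boundaries will be applied to both media. Within the helper gate, each dye peak will be assigned a generation number, starting at zero for undivided cells. Dividing each peak's count by two raised to that number gives its precursor count. The primary outcome will be the mean generation number weighted by precursor count, compared between media as a paired difference within donors and reported with a 95% confidence interval.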